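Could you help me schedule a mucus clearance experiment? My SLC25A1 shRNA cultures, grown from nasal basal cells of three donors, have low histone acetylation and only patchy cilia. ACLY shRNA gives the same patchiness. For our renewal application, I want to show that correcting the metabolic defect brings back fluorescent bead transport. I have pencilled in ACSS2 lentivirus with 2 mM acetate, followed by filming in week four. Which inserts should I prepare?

Change the correction before booking the microscope. Bead transport needs cilia, and ACSS2 with acetate is likely to leave fewer than the shRNA alone. Total acetyl-CoA can rise without replacing what ACLY makes from citrate, possibly because the two enzymes serve different pools.

1. Make your main arm SLC25A1 knockdown plus SLC13A5 plus citrate. Airway basal cells have very little of this uptake transporter, so you must supply it. Verify that cellular citrate increases.
2. For each donor, also prepare control shRNA, knockdown alone, and knockdown with SLC13A5 but no supplement. Do not expect citrate to correct the ACLY cultures, since it needs that enzyme.
3. Reserve inserts for FOXJ1 promoter accessibility and H3K27 acetylation two days after airlift, and for ciliated area, FOXJ1 mRNA and goblet cells at three weeks.
4. Proceed to filming once ciliation has improved. Plan for incomplete recovery, which may or may not suffice to move beads.

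If you keep ACSS2, make it a separate question. Vary enzyme and acetate independently in control and knockdown cultures, because overexpression could itself be harmful.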